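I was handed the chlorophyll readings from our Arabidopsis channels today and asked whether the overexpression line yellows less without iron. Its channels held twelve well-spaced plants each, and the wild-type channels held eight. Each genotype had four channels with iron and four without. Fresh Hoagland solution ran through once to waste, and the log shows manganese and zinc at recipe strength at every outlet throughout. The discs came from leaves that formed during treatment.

Yellowing without iron seems to depend partly on manganese and zinc, which enter through the transporters that starved roots induce. When plants share a fixed volume, a larger group has less of both metals per plant and tends to stay greener. In closed tubs, twelve against eight would make me worry that the line had been given an advantage.

These channels were continuously fed, though, and both metals were still at full strength when the solution left. Even the last plant in a channel of twelve had the normal concentrations around its roots. The plants were not running down each other's supply, so I have no reason to repeat the experiment or adjust the readings on that account.

I will do the ordinary analysis. I will average chlorophyll per leaf area within each channel, since the channel is the experimental unit, and run a two-way analysis of variance with genotype and iron supply. If the interaction shows a smaller chlorophyll loss in the overexpression line, I will report that it yellows less under these conditions.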